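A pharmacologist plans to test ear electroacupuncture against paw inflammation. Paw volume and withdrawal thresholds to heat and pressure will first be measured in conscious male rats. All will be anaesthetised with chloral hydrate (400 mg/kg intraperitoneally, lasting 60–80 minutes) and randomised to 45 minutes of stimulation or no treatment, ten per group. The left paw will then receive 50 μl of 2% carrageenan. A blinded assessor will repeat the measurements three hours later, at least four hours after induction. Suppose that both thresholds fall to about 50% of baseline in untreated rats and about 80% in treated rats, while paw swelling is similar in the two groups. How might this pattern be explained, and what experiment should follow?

The obvious reading is that ear electroacupuncture reduces inflammatory hyperalgesia without reducing oedema. This suggests altered nociceptive processing, perhaps through auricular vagal afferents and descending inhibition, with little effect on vascular leakage in the paw.

Residual chloral hydrate could undermine this if it dulled withdrawal more in treated rats. However, testing comes at least 160 minutes after anaesthesia should have ended, and both groups receive the same dose on the same schedule. Any remaining sedation might shift both percentages slightly, but is very unlikely to create a 30-point gap. The halved thresholds in untreated rats also show that they respond briskly.

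The next experiment should test the mechanism by comparing active and sham stimulation, each with naloxone or saline, using the same blinded measurements. Loss of the benefit with naloxone would implicate endogenous opioids, while persistence would direct attention to cholinergic or monoaminergic pathways. The sham would also separate electrical stimulation from needling.

The original reading holds: the treatment reduces heat and pressure hyperalgesia, with no detectable effect on swelling at three hours.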